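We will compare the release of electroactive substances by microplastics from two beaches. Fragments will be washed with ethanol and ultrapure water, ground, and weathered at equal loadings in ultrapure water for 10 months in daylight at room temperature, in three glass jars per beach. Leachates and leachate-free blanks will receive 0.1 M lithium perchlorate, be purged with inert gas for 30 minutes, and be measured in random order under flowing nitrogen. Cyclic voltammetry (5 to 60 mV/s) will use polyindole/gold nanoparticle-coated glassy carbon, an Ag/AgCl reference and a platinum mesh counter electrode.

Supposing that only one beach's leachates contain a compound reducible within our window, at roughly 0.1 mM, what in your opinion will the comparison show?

Let's start with what purged voltammetry was built around: stable, dissolved, involatile compounds in clean electrolyte, measured at a smooth electrode with little background. Our leachates are dilute aqueous solutions with added salt, so they fit reasonably well. Purging could strip a volatile compound, but the additives and oxidation products that accumulate in water over ten months are mostly polar and should stay put.

Could leftover oxygen imitate our compound? Gold reduces it readily, and air-saturated water holds roughly 0.25 mM. Because oxygen diffuses quickly and takes two to four electrons, roughly 15 to 30 µM would rival a one-electron compound at 0.1 mM. Thirty minutes of purging followed by a nitrogen blanket should leave only a few micromolar or less. That residue would also appear in the blanks and both sets of leachates, and random order keeps it from tracking one beach.

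Our electrode departs further from the classical case, since a polymer film adds charging current. Assuming a 3 mm disc, we estimate a one-electron peak of roughly 0.35 µA at 5 mV/s and 1.2 µA at 60 mV/s. A film capacitance of 1 mF/cm², taken as a rough illustration, would give backgrounds of about 0.35 and 4 µA. The wave would still be distinguishable, especially in slow scans, and polyindole generally becomes less capacitive as it is reduced. The blanks show us which features belong to the coating.

So we expect the comparison to reveal the real difference. All three jars from one beach should show an extra cathodic peak or shoulder, of the order of a microampere, growing roughly with the square root of scan rate if diffusion controls it. The other beach should resemble the blanks at that potential. That establishes a difference in reducible material released, although it does not identify the compound.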